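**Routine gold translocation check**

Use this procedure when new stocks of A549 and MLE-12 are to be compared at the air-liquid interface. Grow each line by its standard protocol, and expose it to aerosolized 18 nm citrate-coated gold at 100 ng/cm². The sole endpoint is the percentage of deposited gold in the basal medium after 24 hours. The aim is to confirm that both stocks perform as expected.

MLE-12 carries much deeper surface liquid than A549, which probably accounts for its lower transport at two hours. With this particle and dose, the gap closes by 24 hours, so this endpoint needs no depth measurement or adjustment.

1. Confirm barrier integrity, because leaks inflate transport.
2. Match the dose per cm² and expose empty wells alongside, because their deposit provides the denominator.
3. Collect basal medium at 24 hours, when the lines agree, and measure its gold.
4. Compare the percentages directly, and accept the stocks if both pass about 2%, the expected value.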